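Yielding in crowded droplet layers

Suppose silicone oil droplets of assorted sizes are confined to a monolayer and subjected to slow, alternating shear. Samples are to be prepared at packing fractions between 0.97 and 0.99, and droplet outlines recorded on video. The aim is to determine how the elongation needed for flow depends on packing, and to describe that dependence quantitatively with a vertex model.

The customary model exchanges neighbors when two water-filled junctions touch, a rule that reproduces the rise of yield elongation with packing but not its magnitude. Real contacts appear to vanish sooner. That impression comes from images judged by eye and from model fitting, so the junctions might still meet between frames.

The remedy is to free the prefactor in ℓ = α√((1−φ)/ρ), where ℓ is the junction center separation, φ the measured packing fraction and ρ the number of droplets per unit area. For each sample, plot the portion of quasistatic shear accommodated by shape change against elongation in the shear direction. The crossing at 0.5 defines yield. Fitting α to these crossings improves agreement, at about twice the classical value of 2.

Simulations become unreliable once ℓ√ρ reaches 0.3. This restricts the classical model to φ above roughly 0.98 and, by arithmetic, the doubled one to above roughly 0.995. Rely on measured yielding outside the usable range, and present α as a calibrated parameter unless high-speed imaging confirms collapse before the junctions meet.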